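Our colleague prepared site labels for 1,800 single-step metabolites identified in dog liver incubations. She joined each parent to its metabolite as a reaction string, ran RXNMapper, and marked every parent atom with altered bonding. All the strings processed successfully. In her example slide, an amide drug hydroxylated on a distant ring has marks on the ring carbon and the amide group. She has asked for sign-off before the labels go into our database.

The amide is marked even though it survives unchanged. Her input supplies no oxygen donor, so the mapper has probably moved the amide oxygen into the new hydroxyl and reported bond changes that never happened. Following that oxygen's map number will settle it.

Sign-off should wait. For parent-and-product records, RXNMapper tends to give partly correct labels about three times as often as maximum common substructure (MCS) alignment, at a cost of well over a dozen points in exact accuracy. LocalMapper performs much like MCS, so this is no argument against machine learning itself.

She should standardise charges and tautomers, realign with MCS, and classify pairs by heavy-atom count and containment. Her example then becomes a simple addition, labelled only at the ring carbon and any symmetry equivalent. Cleavages need rules for the initiating atom, such as the departing carbon in dealkylation, and complex pairs need a chemist's eye.

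Because the size of the gap rests on little evidence, she should compare both versions with 140 randomly chosen manual annotations, distinguishing exact, partial and neighbour-only agreement.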